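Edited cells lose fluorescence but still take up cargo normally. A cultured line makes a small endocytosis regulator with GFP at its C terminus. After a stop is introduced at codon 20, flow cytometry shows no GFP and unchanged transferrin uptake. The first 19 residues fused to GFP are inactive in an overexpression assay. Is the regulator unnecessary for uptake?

Compare uptake in cells carrying the untagged stop allele with uptake in cells lacking the whole coding region, sparing overlapping genes. Include wild type and a background control. A peptide this short may work alone yet fail with even a small tag, so neither lost fluorescence nor an inactive fusion proves loss of function.

Using normalized signals, calculate (deletion − mutant)/(deletion − wild type). Values near one indicate retained activity, which you should confirm by rescue with untagged peptide. If the deletion also behaves normally, skip the ratio, because the regulator is dispensable under these conditions.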